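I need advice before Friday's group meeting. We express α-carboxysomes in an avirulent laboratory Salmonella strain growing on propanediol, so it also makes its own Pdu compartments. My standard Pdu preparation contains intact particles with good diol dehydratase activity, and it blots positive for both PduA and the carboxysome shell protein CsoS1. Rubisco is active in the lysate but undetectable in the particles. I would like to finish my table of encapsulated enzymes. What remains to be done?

A table drawn up now would list Rubisco as unencapsulated when it may be inside carboxysomes you discarded. The Pdu procedure can recover its own particles without detectable Rubisco activity, although the two types are similar in size. Your CsoS1 band does not prove that carboxysomes came along, because their shell proteins also join Pdu shells.

Regrow the strain and separate the culture into two portions before breaking any cells. Repeat your Pdu method on one. Sonicate the other in TEMB buffer with 10% CelLytic B and protease inhibitors, clarify at 12,000 × g, and collect particles at 47,000 × g. Spin these through 10–50% sucrose at 105,000 × g for 30 minutes, expecting them near 40%. Alter neither method, since the selectivity is unexplained.

Your table needs four activity entries, one for each enzyme in each preparation. Support them with shell blots, micrographs and single-operon controls processed both ways. Search the discarded fractions if Rubisco remains missing. To ask whether some particles hold both cargoes, add two-colour imaging of intact cells.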